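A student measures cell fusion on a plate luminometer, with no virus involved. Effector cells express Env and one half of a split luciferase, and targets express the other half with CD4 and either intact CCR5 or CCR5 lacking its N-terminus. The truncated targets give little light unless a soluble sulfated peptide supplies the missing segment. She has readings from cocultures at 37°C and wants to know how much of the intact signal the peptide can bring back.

**1. Why might her readings understate what the peptide can do?**

The peptide binds quickly, but Env then appears to need hours to engage truncated CCR5. At 37°C, much of the Env probably inactivates before that happens, although this mechanism is inferred. If her Env uses the peptide poorly, she could underestimate rescue severalfold. She needs to let the complexes assemble at a temperature that prevents fusion, and only then warm them.

**2. Could she hold the whole plate at 18°C and add peptide shortly before warming?**

No. The slow engagement appears to require bound peptide, so time spent without it does not advance that step, and late addition forfeits the benefit. Also, 18°C suits intact CCR5, while the truncated receptor engages poorly there. She needs separate plates at separate temperatures.

**3. What should she do, from setup to final number?**

First, she finds the warmest temperature that prevents fusion for each receptor, testing the truncated one with peptide. She should expect about 27°C for truncated CCR5 and 18°C for intact.

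Next, she adds peptide, starting at 200 μM, as she mixes the cells. She holds each plate at its own temperature for two hours, warms to 37°C for two hours with the peptide still present, and reads the light, L. With equal cell numbers and background-subtracted signals in the linear range, percent rescue is 100 × [L(truncated with peptide) − L(truncated alone)] / L(intact).

Control wells given saturating gp41 fusion inhibitor just before warming should stay at background. Because the timing evidence rests on one Env and the temperature advantage on a peptide-independent variant, she also includes direct-coculture, late-peptide and 18°C controls. She lengthens the hold until rescue plateaus, and matches or reports coreceptor density. Gains will be smaller if her Env already uses the peptide well. Her final number describes capacity under favorable conditions, not efficiency at body temperature.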